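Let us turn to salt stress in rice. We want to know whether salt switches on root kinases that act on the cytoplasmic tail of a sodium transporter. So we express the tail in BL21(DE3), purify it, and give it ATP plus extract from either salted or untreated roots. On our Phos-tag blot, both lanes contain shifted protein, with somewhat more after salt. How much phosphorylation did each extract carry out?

A gel cannot tell you when a phosphate was attached. Our tail has no kinase domain, yet the bacteria may have phosphorylated it, which would inflate both lanes and shrink the apparent fold response. Evidence on how often this happens is thin, so test every preparation with and without phosphatase. If a slow band collapses, treat the whole batch, then purify the phosphatase away so it cannot oppose your kinases. Some phosphate may survive, so stop one complete reaction immediately. Calculate shifted over total signal, and credit each extract only with the rise above that starting fraction.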